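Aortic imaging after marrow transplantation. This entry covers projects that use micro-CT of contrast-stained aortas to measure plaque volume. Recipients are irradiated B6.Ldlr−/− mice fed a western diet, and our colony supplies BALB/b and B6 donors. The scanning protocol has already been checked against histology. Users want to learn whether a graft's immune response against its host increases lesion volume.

1. Make BALB/b marrow with versus without splenic T cells your main comparison. Marrow alone provokes little graft-versus-host disease but supplies genetically identical macrophages. Donor background can apparently outweigh alloreactivity, so grafts from atherosclerosis-resistant BALB/b mice can leave smaller plaques than B6 grafts even while their T cells do harm.

2. Prepare a matching B6 pair concurrently, solely to check that the T-cell effect requires a mismatch.

3. Use 9 Gy, five million marrow cells and, where assigned, five million T cells to keep disease mild. Start eight weeks of western diet on day ten, once the gut has recovered.

4. Scan the root and whole aorta, since sites can differ. Within each donor, subtract mean marrow-only volume from mean volume with T cells, then test the donor-by-T-cell interaction.

5. Assay cholesterol fractions and, in unfixed aortas, T cells, because a scan cannot distinguish lipid effects from arterial attack.

6. Pilot all four groups before booking the full series. Laboratories report mixed findings, so confirm that the pattern holds for your volumes.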